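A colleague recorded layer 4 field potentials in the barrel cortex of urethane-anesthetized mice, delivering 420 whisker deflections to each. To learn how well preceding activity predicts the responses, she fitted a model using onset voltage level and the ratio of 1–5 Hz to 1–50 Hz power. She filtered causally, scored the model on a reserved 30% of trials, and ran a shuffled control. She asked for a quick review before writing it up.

Her analysis can go ahead as it stands. The 1–5 Hz numerator understates predictability in awake mice, probably because quiet and active waking differ at frequencies up to about 20 Hz. In that setting, the upper edge should be tuned out to at least 40 Hz. Her mice were under urethane, where slow fluctuations dominate the synchronized state, and the conventional band was designed for such recordings. There is no reason to assume a wider one would help. She should report the held-out variance explained, stating the band and the anesthetic.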